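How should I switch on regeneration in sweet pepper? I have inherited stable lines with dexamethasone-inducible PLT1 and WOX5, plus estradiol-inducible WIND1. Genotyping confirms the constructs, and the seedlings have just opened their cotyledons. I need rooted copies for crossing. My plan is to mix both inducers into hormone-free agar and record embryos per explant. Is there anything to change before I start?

Put the dexamethasone in a bead on top of the cotyledon and leave it out of the agar. In stable PLT1/WOX5 tomato, dosing the whole plate gives crowds of globular structures that never mature, whereas beads give fewer embryos that can grow into plants. Beads also work in stable pepper, with WIND1 co-induced using 1 µM estradiol, so keep that co-induction.

1. Drip 10 µl portions of sterile 1.6% alginate into excess 1% calcium chloride.
2. Soak the beads for more than an hour in liquid Murashige and Skoog medium containing vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8.
3. Move them into the same medium plus 10 µM dexamethasone. Two hours is a reasonable guess.
4. Start with one on each explant's upper face, using hormone-free agar.
5. Watch for embryos at two to four weeks, and transfer cotyledonary ones to inducer-free medium.

Allow about eleven weeks for rooted plants. Conversion rates are unmeasured, so run solvent-only beads and a few dexamethasone plates alongside. Score cotyledonary embryos and rooted plants per explant, since globular counts can mislead.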